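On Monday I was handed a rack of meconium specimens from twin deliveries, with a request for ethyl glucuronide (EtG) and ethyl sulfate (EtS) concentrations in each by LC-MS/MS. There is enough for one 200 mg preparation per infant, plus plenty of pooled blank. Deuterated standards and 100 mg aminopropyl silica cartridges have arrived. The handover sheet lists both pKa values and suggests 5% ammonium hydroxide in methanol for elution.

What catches my eye is the methanol in that eluent. The sheet considers how to release the analytes, but ignores where the rest of the meconium goes. On this sorbent, ammoniacal methanol would give me lovely standards and dirty specimens, and I have no second portions. Using 5% formic acid would not rescue me, because EtG and impurities would emerge together.

I need the ammonia in **acetonitrile**, so that EtS leaves while EtG and the impurities hold on. Then I can separate those by acid strength, **1% for the impurities and 3% for EtG**.

I'll make the solutions by volume that morning, since the additives are volatile. Each portion gets deuterated standards and 0.5 mL methanol for homogenizing, then a full 1 mL acetonitrile before centrifuging. Meanwhile I'll condition with 1 mL methanol and 1 mL of 1% aqueous formic acid. The supernatant goes on, followed by a discarded 1 mL methanol wash and 3 minutes of vacuum.

My first vial catches EtS in 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile. Next I'll send 1 mL of 1% formic acid in methanol and 1 mL plain methanol to waste, and dry for 3 minutes more. I can only rely on that wash after the ammonia. My second vial catches EtG in 1 mL of 3% formic acid in methanol.

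I'll keep the vials apart until they are dry, under nitrogen at 50 °C, or I'll make ammonium formate and suppress my own signal. Both residues can then go into 100 µL of 0.1% aqueous formic acid.

The evidence for cleaner extracts is only qualitative, so I'll rehearse on spiked pool and measure every fraction, easing the acid wash if EtG leaks. I'll also calculate the matrix effect, 100 × (B/A − 1), with B the response in blank spiked after cleanup and A the response in solvent. My calibrators will be made in the pool.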